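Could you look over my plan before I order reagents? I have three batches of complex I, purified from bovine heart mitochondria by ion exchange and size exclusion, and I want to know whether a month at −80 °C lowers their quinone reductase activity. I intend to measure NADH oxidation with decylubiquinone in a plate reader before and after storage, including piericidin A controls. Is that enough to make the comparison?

Yes, go ahead with NADH. That donor becomes misleading when the source organism also makes the alternative dehydrogenase NDH2, as the yeast Yarrowia does. NDH2 can co-purify and add piericidin-insensitive activity, which calls for deamino-NADH instead. Your enzyme comes from cattle, and mammals have no NDH2, so you have no need to order the analogue.

1. Assay each batch fresh, and freeze single-use aliquots for the later measurement.
2. On both dates, use the same lipid-containing buffer, temperature and enzyme concentration.
3. Add 200 µM decylubiquinone to replicate wells, with and without 1 µM piericidin A, and start with 200 µM NADH.
4. Fit the linear decrease in A340 minus A380. Specific activity in µmol/min/mg is |ΔA/min| divided by the product of 4.81 mM⁻¹ cm⁻¹, path length in cm and enzyme concentration in mg/mL.
5. Subtract the inhibited rate, and express each stored sample as a percentage of its own fresh value.

Report all three paired comparisons, so that readers can judge any storage loss against the variation between batches.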